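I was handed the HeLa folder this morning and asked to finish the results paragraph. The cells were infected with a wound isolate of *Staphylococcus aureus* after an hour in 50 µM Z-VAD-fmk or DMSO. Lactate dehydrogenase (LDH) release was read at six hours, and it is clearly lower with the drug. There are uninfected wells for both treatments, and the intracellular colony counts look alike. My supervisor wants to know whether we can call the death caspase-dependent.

Before I write that, I need to ask what else in the well the drug can hit. Host cathepsins and calpains come to mind, but the bacterium has proteases too. Z-VAD-fmk inhibits staphopain A, which itself promotes apoptosis-like death in epithelial cells. Most lysis at six hours can depend on it, so even partial inhibition might give substantial protection.

The colony counts cannot help me here, because invasion and early growth do not need that enzyme. Annexin V would be positive either way, and E-64d could block the bacterial protease as well.

First I'll check that our isolate secretes staphopain A. Then I'll run purified enzyme with a fluorogenic substrate and Z-VAD-fmk doses on both sides of 50 µM, alongside vehicle, no-enzyme and E-64 wells.

The experiment that matters most repeats both treatments with a wild type, its staphopain A mutant and the complemented strain, which I'll ask to borrow. After subtracting each treatment's uninfected reading, protection is 1 − (drug LDH / DMSO LDH). If the drug still protects against the mutant, it has another target. If it stops protecting, it was either inhibiting staphopain A or blocking caspases downstream of it. I'll sample to ten hours or beyond, since the mutant kills late and I cannot measure protection without lysis.

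To test caspases themselves, I need knockout cells and imaging that shows whether activation precedes rupture. A late signal would not establish cause.

These controls are logical but unvalidated, and inhibition of purified enzyme doesn't tell me how much happens inside HeLa cells. Caspases may still contribute. For today, I'll put our percentage into this wording: "Z-VAD-fmk lowered six-hour LDH release by X%. Since it inhibits bacterial staphopain A as well as host caspases, caspase dependence remains unresolved."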